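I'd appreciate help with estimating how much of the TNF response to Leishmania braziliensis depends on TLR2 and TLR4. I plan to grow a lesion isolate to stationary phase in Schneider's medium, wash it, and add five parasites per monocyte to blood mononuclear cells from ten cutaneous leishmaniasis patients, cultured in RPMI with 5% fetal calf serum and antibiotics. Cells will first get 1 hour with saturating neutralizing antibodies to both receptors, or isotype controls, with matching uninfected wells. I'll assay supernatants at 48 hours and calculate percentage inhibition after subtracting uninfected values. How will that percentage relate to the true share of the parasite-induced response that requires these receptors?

Your assay sees accumulated TNF, whatever triggered it, so first imagine that the parasite did not engage either receptor. You could still see blockable TNF if endotoxin arrived with it, since monocytes respond to roughly tens of picograms per millilitre. Contamination in the RPMI, serum or antibodies would show in the matching uninfected wells, but carryover from Schneider's medium would not. Washing matters here. Even at 10 ng/mL in the parasite culture, three washes of roughly fiftyfold each would leave under 0.1 pg/mL of free endotoxin before dilution into the well. Some could stick to parasites, but a substantial false signal would need heavy contamination or dirty wash buffer. Neither is suggested here, and an endotoxin test on the final suspension would be a simple check.

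The opposite risk is that receptor-dependent TNF escapes blockade, through receptor turnover or signalling inside phagosomes. With saturating antibodies left in the wells, newly exposed receptors should also be bound, so I would expect at most a modest underestimate. Purified TLR2 and TLR4 agonists run for the same 48 hours would show whether the block holds.

Your patients' memory T cells will also recognise parasite antigen, making TNF and boosting monocyte output through interferon gamma. That is part of the parasite-induced response you are measuring. Whatever proceeds without these receptors properly remains after blockade, and whatever depends on them indirectly properly falls.

The percentage should therefore be a reasonable approximation of the true share, perhaps slightly low if neutralisation is incomplete. For each patient, subtract the matching uninfected value from each infected condition, divide the blocked response by the isotype response, and subtract that ratio from one. Multiplied by 100, this estimates the percentage of net 48-hour TNF from these mixed cells that requires TLR2, TLR4 or both, including downstream effects, without separating the two receptors' contributions.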